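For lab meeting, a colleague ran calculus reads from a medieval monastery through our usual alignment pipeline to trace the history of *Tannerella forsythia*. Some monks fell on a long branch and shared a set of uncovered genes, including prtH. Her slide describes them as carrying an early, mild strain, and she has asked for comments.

**Review:** That branch could be another species. *Candidatus* Tannerella abscondita is common in old calculus, aligns to *T. forsythia*, and has neither prtH nor forsylisin. A single-reference pipeline makes it look like a forerunner of virulent strains.

She should build and bin a separate assembly for every monk, add genomes from across the genus, and cluster the good bins with them at 95% average nucleotide identity. Once marker trees confirm the clusters, she can choose references and reassess SNPs and genes within species. Missing virulence genes also do not establish mildness.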